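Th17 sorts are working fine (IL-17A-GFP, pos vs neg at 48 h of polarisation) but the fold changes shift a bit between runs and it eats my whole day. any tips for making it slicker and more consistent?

Some drift is normal, especially as IL-17A is still climbing at 48 h and the negative fraction contains cells about to switch on. I'd fix the timing first, then trim the handling.

1. Book a recurring sort slot and set up cultures exactly 48 h before harvest, with the same naive CD4 purity and seeding density.
2. Freeze single-use cytokine aliquots and stick to one serum lot. TGF-β is a good one to watch, since small dose changes shift polarisation.
3. Label tubes and coat plates the day before. If you start from purified CD4 cells, DAPI alone is enough staining.
4. Save a sorter template, track the GFP channel with beads, and leave a gap between the gates so dim cells stay out.
5. Sort a fixed number, say 20,000 per fraction, straight into 350 µl RLT Plus with reducing agent. A 70 µm nozzle keeps the added volume small. Vortex, freeze at −80°C and stop there for the day.
6. Extract and reverse transcribe several runs together. If the readout is qPCR, keep each pair on one plate and use two reference genes.

Compare paired log2 fold changes, because a near-undetectable transcript in the negatives makes raw ratios jump. If GFP-positive cells are scarce and that's what slows the sort, 72 h usually gives more, but only switch between experimental series.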